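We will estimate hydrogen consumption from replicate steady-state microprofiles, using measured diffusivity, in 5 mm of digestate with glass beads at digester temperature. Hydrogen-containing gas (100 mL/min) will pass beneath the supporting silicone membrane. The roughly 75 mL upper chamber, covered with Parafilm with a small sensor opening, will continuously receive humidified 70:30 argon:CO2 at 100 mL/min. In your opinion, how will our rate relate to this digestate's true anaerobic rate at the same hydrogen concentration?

Microprofile rate fitting grew up in sediments and biofilms, where the matrix stays still, transport is diffusive and the organisms keep their usual chemical surroundings. Digestate is a gassy slurry, but your beads stabilise it and you are measuring diffusivity. A thin layer under flowing argon also sheds methane readily, which limits bubble formation.

A sediment protects its anaerobes beneath an oxygen-consuming surface, whereas your 5 mm has little depth to spare, so I considered air entering beside the sensor. Your flow replaces the chamber volume about every 45 seconds and leaves through that opening. For a hole of roughly 3–5 mm, the outward velocity is about 8–25 cm/s, against which oxygen diffuses only a fraction of a millimetre. Permeation through Parafilm is small beside the purge, and reduced digestate will scavenge traces at its surface. To account for even a tenth of the hydrogen consumption, oxygen would have to arrive at a twentieth of the hydrogen flux. That would take a substantial leak, which is unlikely with this outward flow.

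The other requirement is that the carbonate chemistry holds. Hydrogen consumption uses CO2, and some will escape through the silicone, which could raise the pH. However, 30% CO2 above supplies roughly 7 mM dissolved CO2 at the surface, compared with less than 1 mM hydrogen even at saturation, and methanogenesis needs only one CO2 per four hydrogens. Together with the digestate's bicarbonate buffer, that should prevent carbon limitation and keep pH shifts modest. Humidification prevents drying.

I would expect your rate to be a good estimate of the true anaerobic rate at the same hydrogen concentration, with no appreciable oxygen bias. Just keep the volume basis consistent: if the fit gives consumption per volume of bead mixture, divide by the digestate's volume fraction to report it per volume of digestate.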